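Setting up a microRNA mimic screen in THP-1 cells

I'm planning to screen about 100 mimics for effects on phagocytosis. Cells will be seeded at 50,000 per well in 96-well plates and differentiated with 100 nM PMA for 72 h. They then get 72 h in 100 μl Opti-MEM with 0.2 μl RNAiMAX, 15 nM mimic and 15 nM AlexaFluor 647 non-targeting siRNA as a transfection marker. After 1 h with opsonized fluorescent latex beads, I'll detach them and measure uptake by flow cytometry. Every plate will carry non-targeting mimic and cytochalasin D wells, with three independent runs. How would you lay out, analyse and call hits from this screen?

Your comparison depends on the non-targeting wells experiencing everything the test wells do except the mimic sequence. Three days with lipid and labelled RNA could cause toxicity, but 0.2 μl RNAiMAX and 30 nM total RNA are ordinary doses that differentiated THP-1 cells generally tolerate. The exposure is also matched, so it would have to leave too few healthy cells to measure before it spoiled the screen. That is unlikely.

What will not cancel is a particular mimic changing survival or adhesion, and hence the beads available per cell. These cells barely divide, so I would expect large differences for only a minority, identifiable from cell counts. Evaporation over six days also varies by position, but layout can handle that.

I would fill the outer wells with PBS and spread each run over three plates. Each would carry about 34 mimics, 12 scattered non-targeting wells, six cytochalasin D wells with non-targeting mimic, and a few untransfected and bead-free wells. Reshuffle positions between runs and stagger bead addition to match harvest times. Gate on live single cells, excluding free beads, and use AlexaFluor 647 to flag failed transfections, remembering that it reports uptake and does not prove silencing. Take percent bead-positive as the main readout, with bead fluorescence per positive cell as a secondary one, aiming for roughly 30 to 50 percent positive in controls. On plates with clear cytochalasin separation, calculate log ratios to the non-targeting median, checking that it lies near the library median, and test across the three runs with a moderated t-test. Call hits at a false discovery rate below 10 percent with a change of at least roughly 25 percent and the same direction in every run. Flag those with live counts below about 70 percent of control, then confirm hits by dose response with fresh mimic and imaging of internalisation.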